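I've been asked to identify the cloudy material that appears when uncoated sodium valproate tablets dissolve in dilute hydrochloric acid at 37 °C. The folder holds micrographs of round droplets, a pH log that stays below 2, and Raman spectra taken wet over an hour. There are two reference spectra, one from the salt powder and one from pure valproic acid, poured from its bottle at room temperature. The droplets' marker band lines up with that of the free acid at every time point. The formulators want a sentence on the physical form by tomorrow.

What does this assignment depend on? I would be calling a phase liquid because one band matches a liquid reference. That goes wrong when a drug separates below its melting point. The droplets are then supercooled, and they can turn into a polymorph that nobody measured, keeping both the band position and their round outline. With such a drug, I would need an independent test of crystalline order on wet samples from each location and time.

But our free acid reference was poured from a bottle. Valproic acid is a stable liquid at room temperature, and the vessel is warmer still, so nothing drives these droplets to crystallize. The only drug solid in play is the starting salt, for which I have a reference, and the pH log shows that the medium stayed acidic enough to keep the drug in its free acid form.

The ordinary comparison will do. I'll overlay the spectra, label the band and write, "The drug separates as liquid droplets rich in valproic acid." I don't need to book diffraction time.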